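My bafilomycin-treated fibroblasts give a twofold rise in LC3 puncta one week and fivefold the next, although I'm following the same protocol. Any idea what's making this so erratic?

The likeliest cause is a shifting baseline. Twenty puncta after bafilomycin is a fivefold rise from four, but only twofold from ten. Check your raw counts to see whether the DMSO or the treated values are moving.

- If the DMSO counts vary, suspect the state of the cultures. Confluence, spent medium and senescence all affect fibroblast autophagy. Seed a fixed number, treat at 60 to 70% confluence, refresh the medium two hours beforehand, and keep to one serum lot and a narrow passage range.
- If the treated counts vary, suspect the drug or its timing. Use single-use DMSO aliquots stored at -20°C, dilute just before use, and try 100 nM for exactly two hours. Loss of LysoTracker staining in a spare live well confirms that it worked.
- If both move together, check staining and analysis. Fix the permeabilisation time, exposure and detection settings, then reanalyse a high and a low week side by side.

Next time, compare old and fresh drug on the same batch of cells, and count at least 50 cells per condition. Report treated minus DMSO counts alongside the raw values, since differences are less sensitive to a small denominator. If the scatter persists, test for mycoplasma and check flux with an LC3-II blot.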